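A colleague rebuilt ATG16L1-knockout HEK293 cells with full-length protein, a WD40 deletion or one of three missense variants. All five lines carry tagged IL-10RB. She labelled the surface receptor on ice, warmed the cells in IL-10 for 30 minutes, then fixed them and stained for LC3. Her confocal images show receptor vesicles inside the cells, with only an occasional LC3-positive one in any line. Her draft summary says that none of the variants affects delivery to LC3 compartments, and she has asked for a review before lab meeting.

The full-length line is as blank as the deletion, and the cells received only IL-10. With no gap between the controls, the experiment cannot clear any variant. Visible overlap is roughly arrival rate multiplied by residence time, and IL-10RB probably meets LC3 too briefly for a fixed image to catch it often.

She should repeat the experiment after bafilomycin A1 pretreatment, which reveals the overlap and its WD40 dependence, probably by slowing trafficking and degradation. She may object that the drug blocks V-ATPase-driven LC3 lipidation, which also needs WD40. It does, but needing the same domain does not make this readout equally drug-sensitive.

1. Keep both controls, and consider stable LC3B expression at matched levels, since the assay rests on ectopic LC3B.
2. Give every line 75–100 nM bafilomycin in complete medium for one to two hours.
3. Label the surface on ice afterwards, with the drug still present.
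4. Add warm medium containing bafilomycin and about 50 ng/ml IL-10 for 30 minutes.
5. Fix in 100% methanol at −20°C for five minutes, then stain for LC3.
6. Divide each cell's LC3-positive receptor vesicles by its total receptor vesicles. Report the total too, because WD40 loss also lowers early vesicle numbers.
7. Include a drug-only coverslip and shift one channel to estimate chance overlap, since ordinary autophagosomes will accumulate.
8. Score each variant as (variant − deletion)/(full-length − deletion).

The evidence is limited to engineered cells, and these timings are starting points. She should first find the shortest exposure that clearly separates her two controls, and rank nothing if they stay together. Even then, subtle defects may escape detection, and overlap will not prove that LC3 is lipidated on the receptor's own membrane.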